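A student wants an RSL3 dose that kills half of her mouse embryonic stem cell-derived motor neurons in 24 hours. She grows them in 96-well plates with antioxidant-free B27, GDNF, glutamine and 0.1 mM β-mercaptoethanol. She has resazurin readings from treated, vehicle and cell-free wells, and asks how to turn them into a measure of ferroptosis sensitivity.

Fluorescence is background plus a contribution from living cells, so survival is (treated − blank) / (vehicle − blank). Division removes the signal scale, but any drug protection from the medium remains. β-Mercaptoethanol can supply such protection, although RSL3 targets GPX4 downstream of cysteine supply. Thus, observed EC50 = P × EC50 without the additive, where P is the protection factor.

One curve cannot determine both unknowns. She should titrate sister cultures with and without the thiol, divide their EC50s to obtain P, and take her dose from the curve without it. Reports conflict, so P needs measuring locally.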